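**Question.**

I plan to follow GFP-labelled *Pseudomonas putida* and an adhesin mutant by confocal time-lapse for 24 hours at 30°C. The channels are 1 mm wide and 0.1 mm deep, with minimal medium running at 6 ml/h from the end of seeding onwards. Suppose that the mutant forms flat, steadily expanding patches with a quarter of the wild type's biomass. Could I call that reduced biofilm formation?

**Best answer.** You are inferring attachment from an image, which can credit a structure with whatever rests on it. Stray cells on top of an epithelial sheet, for example, get scored as members of the sheet.

In flow cells, that error needs a current weak enough to leave unattached bacteria lying around. At about 1 mPa of wall shear they can linger and make a severe defect look mild. But put your dimensions into 6μQ/(wh²) and you get roughly 1 Pa, a thousand times more. Your patches withstand that continuously, and their expansion shows that they are alive.

So yes. Image at the growth flow as planned, and report reduced biofilm formation at that shear.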